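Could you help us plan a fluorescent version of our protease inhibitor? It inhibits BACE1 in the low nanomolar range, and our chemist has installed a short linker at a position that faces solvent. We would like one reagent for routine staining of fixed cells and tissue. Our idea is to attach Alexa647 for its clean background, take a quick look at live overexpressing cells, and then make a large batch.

I would change both the dye and the test that triggers the large batch. A fluorophore rivals your inhibitor in size and influences binding even from a solvent-facing position. The penalty for Alexa647 relative to a sulfonated rhodamine can exceed a hundredfold, and live overexpressing cells can conceal it by staining anyway.

1. Make a small batch with Alexa488. Add Alexa568 if you need another color, allowing for more nonspecific background.
2. Determine conjugate and parent IC50 values together, correcting with probe-only wells. Verify binding separately, for instance through slowed diffusion in fluorescence correlation spectroscopy when enzyme is added.
3. Apply 100 to 300 nM to fixed cells for 15 minutes at room temperature, with unfixed cells alongside. Should fixation abolish staining, try labeling first.
4. Test the intended tissue as well, and require loss of signal both in a knockout and after pretreatment with about 2 µM unlabeled inhibitor.

Scale up only when the intended preparations pass. Support for this dye order is limited, and no dye family is guaranteed to preserve binding.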